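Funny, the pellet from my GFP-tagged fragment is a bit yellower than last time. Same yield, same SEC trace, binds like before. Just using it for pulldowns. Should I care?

No, I wouldn't worry. With the same yield, SEC trace and binding, the prep is fine for pulldowns. GFP pellets often look yellowish green, and the shade shifts with the batch of medium, how tightly the cells packed and how much chromophore had matured by harvest. Carry on as usual.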